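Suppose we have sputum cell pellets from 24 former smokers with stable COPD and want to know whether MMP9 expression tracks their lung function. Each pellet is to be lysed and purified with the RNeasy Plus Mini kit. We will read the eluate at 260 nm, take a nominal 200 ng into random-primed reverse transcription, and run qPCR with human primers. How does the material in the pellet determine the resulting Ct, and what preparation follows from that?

Start with what the pellet contains, which is human cells and bacteria. Lysis buffer opens the human cells, but tough bacteria probably stay intact, even after a shredder column. The gDNA eliminator acts only on released DNA, so enclosed DNA can escape it and contaminate the eluate.

Let R and D be the eluate's RNA and DNA concentrations. One absorbance unit corresponds to about 40 ng/µL of RNA or 50 ng/µL of double-stranded DNA, so the instrument reports R + 0.8D. The actual RNA input is therefore 200 ng × R/(R + 0.8D). With perfect doubling, Ct is delayed by log₂(1 + 0.8D/R). If DNA supplies half the absorbance, one cycle is lost, however specific the primers are. Reference genes can cancel a shared delay, but they cannot restore sensitivity.

We must therefore reduce D while preserving R. DNase does this badly, since clearance takes repeated digestions that degrade RNA. The alternative is to release the bacterial DNA before the column, which fixes the order of work.

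1. Take about one million cells and add 350–600 µL of Buffer RLT Plus, allowing for retention on the beads.
2. Vortex for 5 minutes with mixed 0.5 and 1.0 mm ceramic beads, which break bacteria more thoroughly than large glass ones.
3. Centrifuge at 12,000 × g for 1 minute.
4. Apply the supernatant to the gDNA eliminator, then purify the flow-through without DNase.

The mechanism is inferred and the evidence is slim, so test the prediction on paired aliquots. Universal bacterial PCR without reverse transcription should give a band without beads and none with them, provided the no-template control is blank.

Note that R still includes bacterial RNA, which confounds integrity numbers. Breaks interrupt long templates more often than short ones, so instead amplify about 400 and 75 bp of one human housekeeping transcript. Given similar efficiencies, a larger Ct(long) − Ct(short) indicates greater degradation.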